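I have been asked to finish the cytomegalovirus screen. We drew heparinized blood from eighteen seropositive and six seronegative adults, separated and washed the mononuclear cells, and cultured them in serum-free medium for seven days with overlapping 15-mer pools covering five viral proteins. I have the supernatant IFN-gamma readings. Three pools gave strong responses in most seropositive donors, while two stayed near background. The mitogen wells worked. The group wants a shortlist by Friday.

Peptides for a week makes me pause. In diluted whole blood, that can make good antigens look silent, probably because blood proteases destroy the peptides, and I would want recombinant protein instead. But these are washed cells without plasma or serum, so that concern does not apply. I will subtract each donor's background, set cutoffs from the seronegative donors, and shortlist the three responding pools as usual. Evidence on peptide loss is limited and varies between labs, so I will check our known antigen's wells during routine quality control.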